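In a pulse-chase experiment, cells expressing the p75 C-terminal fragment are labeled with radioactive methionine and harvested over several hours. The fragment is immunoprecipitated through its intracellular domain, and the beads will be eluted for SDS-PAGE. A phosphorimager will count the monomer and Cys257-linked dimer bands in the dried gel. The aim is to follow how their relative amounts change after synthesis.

A band's counts include only the molecules that migrated to that position. Total fragment signal is thus monomer plus dimer plus whatever lies elsewhere in the lane. For p75-CTF eluted without reductant, that last term can be large, probably owing to aggregation, while little monomer remains. Dividing dimer by this depleted monomer could suggest pairing that never occurred. The loss precedes detection, so a phosphorimager is as vulnerable as a blot.

It follows that elution must shrink the third term without converting the second into the first. The transmembrane disulfide allows this because it outlasts the smear under mild reduction.

After cold lysis with protease inhibitors and 10 mM iodoacetamide, and immunoprecipitation, elute every time point in SDS buffer containing 1% β-mercaptoethanol. Conventional 5% buffer endangers the dimer. Elute all tubes together so that early harvests spend no longer in reductant.

This concentration has no reported titration behind it. Split one precipitate among 0%, 1% and 5%, run the portions apart, and confirm that 1% clears the lane while keeping a dimer that a C257A control lacks. Then plot background-corrected dimer counts over monomer counts as a relative trend.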